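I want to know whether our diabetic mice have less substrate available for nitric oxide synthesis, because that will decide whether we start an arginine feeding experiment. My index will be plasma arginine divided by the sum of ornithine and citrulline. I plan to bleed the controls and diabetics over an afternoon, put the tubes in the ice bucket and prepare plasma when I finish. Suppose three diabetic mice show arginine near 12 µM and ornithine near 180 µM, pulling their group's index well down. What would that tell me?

Mouse blood that sits on ice for around two hours sometimes yields plasma with arginine below 20 µM and ornithine above 150 µM. The holding is the likely cause, probably because arginase converts one into the other. My three mice would fit that pattern, so I couldn't take them as evidence of poor substrate supply. The index would magnify the error, with its numerator falling as its denominator rises.

Dropping those three wouldn't rescue it, since partial losses could hide among the rest. Nor would a fixed correction, since only some tubes may be affected.

To interpret such a result, I would need fresh draws from several mice per group, each divided in two. I'd spin one half immediately and the other after my longest wait, note hemolysis, quick-freeze each plasma straight away and assay them together. Less arginine and more ornithine in a held half would confirm a handling artifact. Extremes in both halves would point to the mouse, the draw or the assay.

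I'll change the plan now: EDTA tubes, an immediate spin for each, quick-freezing and storage at −80°C. Only those samples will decide the feeding experiment.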